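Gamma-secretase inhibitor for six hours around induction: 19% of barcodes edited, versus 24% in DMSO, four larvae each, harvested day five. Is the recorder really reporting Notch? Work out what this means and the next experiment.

You can't tell yet. A five-point drop with four larvae per group could easily be fish-to-fish variation. Even if real, it leaves about 80% of editing intact, which has three plausible explanations.

1. The block may have been too short, which is my best bet. Existing Notch intracellular domain and Cas9 take time to clear, and editing can continue after washout.

2. Much of the editing may be Notch-independent leak, including edits made before treatment.

3. The inhibitor may not have worked well at that dose.

Next, compare inhibitor and DMSO, each with and without induction, using about 12 individually sequenced larvae per group across three clutches. Start 10 µM LY411575 or 50 to 100 µM DAPT about six hours before induction, and maintain it until harvest 24 hours afterward. Collect some embryos before treatment for a baseline, and check her4 expression in siblings at induction. Treat each larva as one replicate.

If her4 falls and editing drops toward uninduced levels, that supports Notch dependence. High uninduced editing means leak, while unchanged her4 means the drug treatment needs fixing. If her4 falls but induced editing persists, the recorder is probably largely Notch independent, so fix its response element.

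Confirm a positive result with dominant-negative Mastermind or Notch intracellular domain overexpression, since gamma-secretase has other substrates.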